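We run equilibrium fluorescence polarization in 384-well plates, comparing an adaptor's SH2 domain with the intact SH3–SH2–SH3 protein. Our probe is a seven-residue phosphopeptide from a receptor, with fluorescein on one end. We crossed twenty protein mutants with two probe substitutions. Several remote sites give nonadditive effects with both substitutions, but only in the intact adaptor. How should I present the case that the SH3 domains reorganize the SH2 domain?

That case first needs a second probe length. Polarization, like kinetics, measures a complex that includes peptide ends and dye. Remote couplings can disappear with a longer ligand that binds just as tightly, leaving the constructs more alike. Agreement between your substitutions cannot exclude this.

Extend the probe to about fifteen residues using receptor sequence, keeping the same substitutions. Titrate both constructs against both lengths, covering your remote sites and a few with no coupling.

From replicate Kd fits, compute RT ln[(Kp × Kl)/(Kw × Kpl)], where w is the unmutated pair, p the protein mutant, l the probe mutant and pl both. State that negative values indicate extra weakening. At each length, take intact minus isolated and propagate your plate errors.

Present persistent differences as SH3 effects across the tested probes, and vanishing ones as particular to the short probe. Extension also moves fluorescein, so separating those causes requires relocating it or competing with unlabeled peptides of both lengths. Evidence for length effects is limited, and neither map is automatically the true one.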